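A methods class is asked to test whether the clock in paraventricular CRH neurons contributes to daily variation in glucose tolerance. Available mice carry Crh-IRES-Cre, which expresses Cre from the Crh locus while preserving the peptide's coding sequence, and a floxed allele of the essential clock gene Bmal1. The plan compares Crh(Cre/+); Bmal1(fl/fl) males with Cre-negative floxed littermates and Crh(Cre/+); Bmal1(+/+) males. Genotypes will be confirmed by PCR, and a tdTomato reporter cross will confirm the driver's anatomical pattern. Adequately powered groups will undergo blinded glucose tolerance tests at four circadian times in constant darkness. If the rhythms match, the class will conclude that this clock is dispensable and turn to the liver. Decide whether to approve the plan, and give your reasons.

The decision that matters follows from a negative result, since matching rhythms would end work on these neurons. The design must therefore distinguish a dispensable clock from one that was never removed.

Several possible objections are already answered. The driver preserves the CRH coding sequence, and the Cre-only group controls for any remaining effect of the insertion. Floxed littermates control for the conditional allele. Constant darkness removes direct driving by light, and four adequately powered times can reveal a substantial change in amplitude or phase. Cre activity in CRH cells elsewhere would complicate attribution of a positive result, but is an unlikely explanation for an unchanged rhythm.

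The unresolved issue is deletion. Routine PCR establishes which alleles a mouse inherited, and tdTomato establishes where Cre has recombined the reporter. Neither shows that both Bmal1 copies were excised in paraventricular CRH neurons. Floxed loci differ in their sensitivity to Cre, and the common tdTomato reporters are known to recombine particularly easily. Brief or modest Cre expression could therefore turn a neuron red while leaving a functional Bmal1 copy, which is generally enough to sustain its clock. A surviving fraction of rhythmic neurons might then maintain the output. Incomplete deletion is a risk here, not an established fact, but it would produce exactly the result the class intends to interpret as dispensability.

Assaying hypothalamic homogenate would not settle this, because neighboring cells retain BMAL1, and detecting an excised allele would show only that some recombination occurred. The evidence must come from individual target cells. The planned reporter cross can supply it if bred onto the floxed background, allowing BMAL1 immunostaining to be scored in labeled paraventricular neurons of knockouts and Cre-only controls, near the normal protein peak, with adjacent cells confirming that the stain worked.

The plan should be approved only with that validation completed before the glucose tests. If BMAL1 is lost from the large majority of these neurons, matching rhythms would reasonably justify turning to the liver. If many retain it, the hypothesis remains untested.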